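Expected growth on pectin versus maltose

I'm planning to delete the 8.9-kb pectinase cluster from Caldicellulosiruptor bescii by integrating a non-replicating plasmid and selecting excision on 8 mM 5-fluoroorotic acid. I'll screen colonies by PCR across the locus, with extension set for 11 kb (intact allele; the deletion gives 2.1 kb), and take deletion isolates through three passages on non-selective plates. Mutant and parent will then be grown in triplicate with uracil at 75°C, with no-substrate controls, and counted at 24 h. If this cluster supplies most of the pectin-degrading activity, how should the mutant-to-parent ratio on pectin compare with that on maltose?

Maltose uptake and metabolism do not require pectinases, and the added uracil covers the auxotrophy associated with 5-fluoroorotic acid resistance, so the two strains should grow alike on maltose. Pectin must be cut into small fragments before uptake, so losing most of that activity should slow the mutant's supply of carbon.

The difference could be masked if the isolate retained intact chromosomes alongside deleted ones. PCR alone could miss a minority of intact copies, because the 2.1-kb product amplifies more readily than the 11-kb one. However, chromosome copies sort into daughter cells as they divide, and each colony grown from a single cell represents roughly twenty generations or more. With three passages after the initial isolation, and nothing selecting for cells to keep both alleles, a persistent mixture is very unlikely. An isolate that still gives only the 2.1-kb band can reasonably be treated as a clean deletion.

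For each substrate, subtract each strain's no-substrate count before dividing mutant by parent, since carryover and other medium components can support a little growth. The mutant will probably still grow somewhat on pectin, using remaining enzymes, free sugars or neutral side chains, so the exact ratio cannot be predicted.

**The mutant-to-parent ratio at 24 h should be close to 1 on maltose and well below 1 on pectin.**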